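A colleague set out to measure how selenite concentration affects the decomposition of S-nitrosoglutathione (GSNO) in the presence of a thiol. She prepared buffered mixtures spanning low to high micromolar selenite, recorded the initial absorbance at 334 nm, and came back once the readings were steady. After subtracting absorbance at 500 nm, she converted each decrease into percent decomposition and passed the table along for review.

A steady absorbance in these mixtures can belong to secondary products long after the GSNO has gone. With thiol and roughly 10 µM selenite or more, A334 can fall, reverse and flatten out, and her 500 nm correction does not remove the added signal. Complete decomposition, which takes about five minutes with cysteine, may thus be tabulated as roughly half. Her highest doses could look weakest while reacting fastest.

The table should be replaced using spectra taken at 30-second intervals over 30 minutes. She should locate the minimum of A = A334 − A500 in each run and give (A_start − A_min)/A_start together with its time, marking it as a lower limit wherever a rebound follows. The spectra will show whether the 334 nm band is gone and whether products are accumulating near 480 nm. Doses are best compared by the half-time of the initial fall.

Slow or thiol-poor mixtures may really be unfinished. She can keep an endpoint for any condition whose time course proves free of product interference.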